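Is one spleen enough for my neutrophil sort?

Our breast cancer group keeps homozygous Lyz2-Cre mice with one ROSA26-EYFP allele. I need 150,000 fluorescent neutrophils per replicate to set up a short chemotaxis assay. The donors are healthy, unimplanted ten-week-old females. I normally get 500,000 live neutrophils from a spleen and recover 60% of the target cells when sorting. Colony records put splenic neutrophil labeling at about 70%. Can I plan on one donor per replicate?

Yes, use the 70% figure and plan on one donor. Multiplying 500,000 live neutrophils by 0.7 labeled and 0.6 recovered gives 210,000 cells, comfortably above your target.

Borrowing a spleen rate becomes risky when the cells will come out of a tumor. In mammary tumors, this reporter may mark only around one neutrophil in five and half the monocytes, macrophages and CD11b+ dendritic cells, despite two Cre copies. Meanwhile, the same animal can have better-labeled lung neutrophils and almost fully labeled alveolar macrophages. Support for that pattern is narrow and reports disagree, so anyone sorting from tumors should check it in their own model.

Your donors are healthy and have no implants, and you are collecting the same tissue that your records describe. Your figure also sits within the usual 60–80% range for healthy spleen. There is no reason to discount it or breed extra mice. Go ahead with the sort, and note the EYFP-positive share of the CD11b+ Ly6G+ gate as you normally would.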